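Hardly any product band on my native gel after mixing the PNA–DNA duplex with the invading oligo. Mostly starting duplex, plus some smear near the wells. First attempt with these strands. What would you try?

My best bet is that displacement is too slow or unfavourable, because PNA–DNA duplexes are very stable. Check that the invader matches an exposed toehold, ideally ten bases, since a DNA invader can still be slow with the six that suffice in all-DNA systems. Then try a tenfold excess at 37°C for an hour and overnight.

Alongside, heat one mixture to 95°C and cool it slowly. Product only after heating means a kinetic barrier, which a longer toehold should ease. If there is still none, lengthen the toehold or shorten the PNA-paired region to make exchange more favourable.

The smear could be aggregated or released PNA, which barely migrates. Warm the PNA stock to 60°C before annealing, use low-binding tubes and stay near 1 µM.

Run each strand, the starting duplex and separately annealed product as markers, since bands can overlap and PNA-containing species stain poorly. If the gel remains ambiguous, use a fluorescently labelled strand.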